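A chemist glancing at an NMR spectrum might record a dithiol that is not in the flask. Hot thiolate, intended to remove two methyl groups from a sulfur-bearing biaryl, can also eject one sulfur and close a ring. Both products are symmetrical and lack methyl signals, so the quick check passes either.

An RNA chemist can be misled just as easily. A propargyl tag at adenosine N3 adds 38 Da, but only 28 Da remains after gel purification, probably because the ring opens and loses a fragment. In each case, a supposedly simple operation changes the molecule's framework before anyone identifies it.

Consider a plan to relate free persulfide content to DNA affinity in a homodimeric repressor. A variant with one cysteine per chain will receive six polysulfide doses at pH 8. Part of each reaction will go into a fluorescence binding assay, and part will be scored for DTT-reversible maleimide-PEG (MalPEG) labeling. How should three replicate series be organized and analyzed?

The supposedly simple operation is now labeling, and only the gel portion undergoes it. Polysulfide can tie subunits together, probably with a chain of sulfurs that then breaks during MalPEG treatment. The binding assay could thus contain crosslinked protein while the gel suggests free persulfide. Every replicate would agree, and any change in affinity would be credited to the wrong species.

The RNA case suggests examining material before the suspect step. Mass alone, useful in both parallels, is less dependable here, since MALDI can show monomers for samples that are dimeric on gels.

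Even an entirely covalent dimer can yield DTT-reversible PEGylated monomer, so that band supports sulfur incorporation while leaving the prior form open. Budget three lanes per dose in each independent series: unlabeled, 1–5 mM MalPEG, and MalPEG followed by excess DTT. Use non-reducing SDS-PAGE without boiling. Calculate dimer/(dimer + monomer) from the unlabeled lanes, and plot affinity against that fraction as well as against labeling. Interpret labeling as free persulfide or longer chains only where the unlabeled protein is monomeric.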